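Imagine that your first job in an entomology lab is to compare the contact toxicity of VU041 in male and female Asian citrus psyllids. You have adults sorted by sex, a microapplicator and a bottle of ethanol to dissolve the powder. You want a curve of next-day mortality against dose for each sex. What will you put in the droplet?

Most of you will say compound and ethanol. That could leave you with two nearly flat curves and the false impression that neither sex is susceptible. You need a surfactant as well. With just 0.01% Tween-80, topical VU041 gains more than an order of magnitude in potency against this insect. Leave it out, and even turning the dose far up may get you nowhere.

So take 100 microlitres of Tween-80, bring it to ten millilitres with absolute ethanol, and dilute a hundredfold in ethanol again. Use that liquid for everything: your top solution of 1.5 milligrams per millilitre, your four threefold serial dilutions and your controls.

Each chilled adult gets 200 nanolitres on the abdomen. For each sex, treat ten per dose in each of three cohorts, and score at 24 hours. Expect to lose under a tenth of the controls. Subtract the control fraction dead from the treated fraction, divide by the control fraction surviving, and fit your curves.

Compare the sexes with Tween-80 in every droplet, and state that vehicle beside both estimates.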